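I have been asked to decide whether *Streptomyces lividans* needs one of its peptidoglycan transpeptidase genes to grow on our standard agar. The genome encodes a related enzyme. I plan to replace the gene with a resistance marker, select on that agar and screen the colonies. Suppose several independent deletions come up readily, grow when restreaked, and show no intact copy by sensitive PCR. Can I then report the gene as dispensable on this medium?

The usual approach is to select on standard agar and judge the gene by what comes up. Its flaw is that an empty screen can make a dispensable wall gene look essential. In walled *Kitasatospora viridifaciens*, routine maltose-yeast extract medium (MYM) yields no *murG* deletions. High-sucrose L-phase medium (LPMA) does yield them, and those mutants go on to develop and sporulate normally on MYM.

I too have a wall gene with a possible backup, so I should think about whether this touches me. If my knockout kept failing while others worked, I would split a transformation between standard agar and complete LPMA, with a dispensable gene as a control, in case the second medium let mutants through.

But in the outcome I am considering, the deletions come up readily on standard agar. There is no failed recovery to explain. Cells that lack the gene and grow on that agar answer my question directly, and finding more on LPMA would not change the answer.

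That leaves the ordinary work:

1. I will select on standard agar and keep clones from separate transformations, so that they really are independent.
2. I will purify each through single spores, since a mycelium can carry a mixture of chromosomes.
3. I will confirm both replacement junctions by PCR.
4. I will run a sensitive PCR inside the deleted region, with parental DNA as a positive control, to check that no intact copy remains.
5. I will grow the clones beside the parent on standard agar for about a week and compare them.

My wording should match the test. Growth on this agar would not show that the deletion has no effects, such as altered antibiotic sensitivity, but I was only asked whether the cells need the gene here. I will use standard agar alone and, given those confirmed clones, report the gene as dispensable on it.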